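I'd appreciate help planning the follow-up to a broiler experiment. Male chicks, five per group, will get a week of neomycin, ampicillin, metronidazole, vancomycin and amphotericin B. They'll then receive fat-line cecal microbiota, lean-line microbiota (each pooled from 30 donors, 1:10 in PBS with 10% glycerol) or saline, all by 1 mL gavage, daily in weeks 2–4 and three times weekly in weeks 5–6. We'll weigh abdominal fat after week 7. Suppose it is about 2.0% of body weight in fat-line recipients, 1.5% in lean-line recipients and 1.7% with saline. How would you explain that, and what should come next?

Let's go through what each bird receives besides live microbes. Glycerol is an energy source and a triglyceride precursor, and the saline birds get none. But each dose holds about 0.1 g, or roughly 0.5 kcal, against a daily intake of roughly one to several hundred kilocalories. That is very little, and the PBS salts matter even less. Both transplant groups also get the same vehicle, yet fall on opposite sides of saline.

The antimicrobials can alter gut development, and residues might blunt the first inocula, but all groups share that treatment and we keep dosing for five weeks. Gavage stress is shared too. The suspensions also carry donor metabolites and dead bacteria, which do differ between lines. However, each dose represents only about 0.1 g of cecal material, small beside what the bird's own ceca produce, so colonisation is the likelier cause.

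We would therefore read this as the microbiota transferring part of the donor lines' tendency to deposit fat, with fat-line recipients carrying a third more relative to body weight than lean-line recipients. The smaller differences from saline are less secure with five birds.

Next we should sequence the donor pools and recipient ceca to confirm engraftment, and check feed intake and absolute fat weight. At slaughter, we should bank material for short-chain fatty acids, bile acids, plasma lipids, adipocyte size and expression of ACACA, FASN and CPT1A in liver, the chicken's main site of fat synthesis. We can then test the organisms or metabolites that track fatness in new birds across separate pens, against a matched vehicle.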